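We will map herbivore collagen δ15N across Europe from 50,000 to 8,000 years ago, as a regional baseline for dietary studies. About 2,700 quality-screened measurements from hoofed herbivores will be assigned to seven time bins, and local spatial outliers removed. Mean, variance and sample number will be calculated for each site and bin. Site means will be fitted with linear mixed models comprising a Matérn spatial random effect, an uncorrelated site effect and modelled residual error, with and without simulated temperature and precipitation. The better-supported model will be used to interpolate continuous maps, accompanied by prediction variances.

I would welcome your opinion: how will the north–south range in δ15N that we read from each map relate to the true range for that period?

I start with what collagen records: the δ15N of the plants eaten, plus an offset from the animal's physiology. Species differ in both, so replacing southern deer with northern reindeer could produce a gradient even over a uniform baseline. That might contribute roughly 1–2‰, enough to matter when the true gradient is weak, and it could add or subtract.

Then I ask what the map responds to. The model divides variation between a smooth surface, site effects and error, and pulls poorly supported predictions towards the fitted mean. With no real gradient, I would see a nearly flat map, but I could see much the same with a real gradient sparsely sampled. About 390 measurements per bin, clustered in far fewer sites, will constrain the northern and southern extremes poorly, especially in glacial periods. Outlier removal and averaging over millennia trim them further. Climate covariates restore only the part they explain.

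I therefore expect the mapped range generally to understate the true range, by different amounts in different bins, so a flatter map need not mean a more uniform period. I would compare it with well-sampled northern and southern site means within one taxon, and estimate ranges from conditional simulations, since prediction variances flag the uncertainty without restoring the lost amplitude.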